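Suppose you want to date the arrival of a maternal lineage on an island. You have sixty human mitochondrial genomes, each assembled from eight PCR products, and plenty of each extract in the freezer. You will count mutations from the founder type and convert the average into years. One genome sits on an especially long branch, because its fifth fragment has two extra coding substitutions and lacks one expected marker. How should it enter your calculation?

Most of you would repeat fragment five and, on seeing the same bases, count all three changes. But imagine that five is the only fragment from this person, and the other seven came from a neighbor's tube. Your repeat would succeed, and you would be dating the lineage with someone who may not belong to it.

Mitochondrial DNA does not recombine, so ask whether a second lineage, perhaps among your sixty, explains those changes. Then return to the original extract, since stored products preserve a swap. Amplify and sequence all of five, overlaps included, and at least one other fragment that distinguishes the lineages. With this much DNA, check all eight.

Classify each separately. Usually five changes to match the freshly confirmed remainder, and you replace it whole. If five holds and the others change, resequence the genome. That reversal is thinly documented, but only testing both sides reveals it. If everything reproduces and fits one lineage, count the changes. If two lineages remain, look for contamination or nuclear copies. Check any donor for a reciprocal swap, and then calculate your date.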